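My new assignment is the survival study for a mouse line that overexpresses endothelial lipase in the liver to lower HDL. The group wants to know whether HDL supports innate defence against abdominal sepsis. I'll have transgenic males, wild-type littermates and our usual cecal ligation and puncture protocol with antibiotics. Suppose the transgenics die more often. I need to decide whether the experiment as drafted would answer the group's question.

HDL also carries cholesterol to the adrenals, so I have to think beyond immune cells. The precedent is liver-directed SR-BI overexpression. In males of one line, it leaves the resting adrenal cortex almost without lipid and weakens the corticosterone response in early, antibiotic-treated sepsis, with barely any expression in the gland itself. Diversion of cholesterol to the liver is the probable reason. The effect isn't established for other ways of altering HDL, mine included, so I'll test for it.

First I'll schedule serum corticosterone at 24 hours of sepsis in transgenic and wild-type males, all bled at the same point in the day. What matters is whether the transgenics are clearly lower. An increase over their resting level wouldn't show normal function, and neither an HDL reading nor a lipid stain would tell me their hormone output.

The biggest change is to divide each genotype between steroids and vehicle. I'll try the combination that helps SR-BI overexpressers, which is 6α-methylprednisolone (1.6 mg/kg) and fludrocortisone acetate (40 µg/kg). It goes in subcutaneously right after the operation, in 20 mL/kg saline with 3% dimethyl sulfoxide, followed by four days of daily half doses.

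It's tempting to save mice by leaving out a wild-type group, but I need both. Hydrocortisone that rescues adrenal-specific SR-BI knockouts lowers their control littermates' sepsis survival, and I can't assume my combination is harmless to controls. I'll check it in a small pilot. Then I'll calculate treated minus vehicle survival separately for each genotype, so that a decline in the controls can't pass for recovery in the transgenics.

If corticosterone is clearly low or the transgenics benefit, I'll hold back the innate defence claim and follow up the adrenals. If neither happens, I'll take the project on to non-adrenal mechanisms.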